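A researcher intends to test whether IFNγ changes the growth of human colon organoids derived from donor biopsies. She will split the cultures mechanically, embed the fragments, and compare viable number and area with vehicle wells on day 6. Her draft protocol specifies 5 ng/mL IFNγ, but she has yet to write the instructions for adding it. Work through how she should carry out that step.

**1. When should she add the cytokine, and why?**

She should embed the fragments, supply normal medium, and add IFNγ or vehicle at a fixed later time, such as 24 hours. Treating from the start confounds establishment with growth. In mechanically split mouse small-intestinal organoids, it can also cause losses at an otherwise tolerated dose. Human colon cultures may share that sensitivity, and waiting a day costs little.

**2. Does waiting guarantee that her organoids will survive?**

No. The 90 minutes that suffice in mouse cultures at 0.25 ng/mL cannot be assumed to transfer, and 24 hours is only a sensible default. Moreover, 5 ng/mL can be toxic to human colon organoids even after a delay, so she should include lower doses.

**3. How can she check, if her conclusion depends on timing?**

From one passage, she should treat triplicate wells with IFNγ or vehicle, either within five minutes or at 90 minutes, and count viable organoids per seeded fragment on day 6. If only immediate treatment causes loss, she should retain a delay. If both do, she should try 24 hours with less IFNγ.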